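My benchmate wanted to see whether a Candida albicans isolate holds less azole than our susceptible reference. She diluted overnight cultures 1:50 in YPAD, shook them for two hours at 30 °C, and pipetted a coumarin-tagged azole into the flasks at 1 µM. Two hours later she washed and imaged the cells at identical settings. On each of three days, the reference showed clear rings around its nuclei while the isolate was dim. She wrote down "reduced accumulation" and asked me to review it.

Her conclusion is sound, and she can go on to quantify the images.

Dim cells would be uninformative if she had loaded them in PBS, as one does for rhodamine 6G. Under those conditions a coumarin azole can fail to stain even susceptible cells, whether or not glucose is present. Her probe, however, went into flasks of cells growing in YPAD. The reference also showed the expected endoplasmic reticulum pattern every day, so loading plainly worked. Her two-hour exposure at a low dose is a normal one, short of the prolonged treatment in which the drug can boost its own entry.

She should subtract mean background from mean cell intensity in each image, obtain a value for each strain on each day, and average across the days. There is no reason to repeat the staining in another medium.

Her wording also claims the right amount. If she later wants to attribute the difference to pumps, she will need a rhodamine efflux assay, and a claim of resistance will need minimum inhibitory concentrations.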